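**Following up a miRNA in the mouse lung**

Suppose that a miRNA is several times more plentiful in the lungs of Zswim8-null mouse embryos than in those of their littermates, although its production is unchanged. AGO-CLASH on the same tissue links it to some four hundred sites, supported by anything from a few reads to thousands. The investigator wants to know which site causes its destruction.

Rank sites by predicted binding energy to the miRNA's 3′ region alone, strongest first, after strict filtering. Admit only UTR or noncoding sites with perfect seed pairing, no more than seven successive mismatches beyond it, and six successive pairs among the miRNA's last 13 bases. Demand positive vertebrate phyloP in both paired stretches.

Extensive 3′ pairing shifts AGO into a degradation-prone conformation. Read totals, shaped by expression and ligation, show little beyond binding. Because laboratories have had uneven success, confirm that your ranking recovers known triggers, and test new sites by deletion.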